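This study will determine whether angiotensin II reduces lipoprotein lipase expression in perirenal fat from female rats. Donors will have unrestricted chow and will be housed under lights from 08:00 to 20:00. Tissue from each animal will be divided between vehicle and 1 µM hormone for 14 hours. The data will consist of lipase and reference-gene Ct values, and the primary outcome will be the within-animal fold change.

The primary analysis will use tissue collected from fed donors at 14:00. In males, suppression appears in fat harvested six or twelve hours after lights-on, when phospholipase C β4 is plentiful, and is undetectable at lights-on or mid-dark despite food access. A routine morning harvest would therefore risk a false negative. Because support is limited and comes from males, a pilot will compare 08:00 with 14:00. We will calculate ΔΔCt as treated minus vehicle reference-normalized Ct, test it directly between those times, and report fold change as 2^(−ΔΔCt).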